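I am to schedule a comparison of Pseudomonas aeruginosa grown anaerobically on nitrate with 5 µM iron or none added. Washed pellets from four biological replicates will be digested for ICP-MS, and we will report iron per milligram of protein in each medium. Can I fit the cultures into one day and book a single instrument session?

Before booking, I should consider that this treatment may shut down the cells' metabolism. Any assay that relies on their doing something could then read falsely low. This is probably why omitting iron on nitrate can leave PrrF and pvdS almost flat, whereas calprotectin in replete medium can support growth and induction. Labs disagree on that, so for a transcript study I would check it first.

But the problem needs a signal that cells must actively produce, and mine has none. The spectrometer counts iron atoms in an acid digest, however inactive the cells were. We are reporting composition, with no claim about a starvation response.

I will omit iron as planned, start four independent pairs in the morning, and harvest at eight hours, reserving part of each sample for protein. One session will cover the eight digests, blanks and standards.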